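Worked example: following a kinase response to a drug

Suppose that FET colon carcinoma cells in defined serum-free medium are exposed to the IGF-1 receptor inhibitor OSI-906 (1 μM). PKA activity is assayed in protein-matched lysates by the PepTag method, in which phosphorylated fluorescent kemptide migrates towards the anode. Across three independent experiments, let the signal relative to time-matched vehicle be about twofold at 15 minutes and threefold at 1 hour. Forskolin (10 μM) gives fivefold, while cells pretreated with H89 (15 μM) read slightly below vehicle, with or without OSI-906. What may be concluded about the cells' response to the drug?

The comparison depends on whether treated and vehicle lysates differ in anything besides PKA that could phosphorylate kemptide. Time matching covers handling and solvent, and protein matching covers input, since an hour is too short for much change in cell composition. Background from other kinases need not cancel, however, because the drug can alter their activity. Kemptide can be phosphorylated by relatives such as S6K, RSK and Akt, and 15 μM H89 inhibits several of these, so H89 sensitivity alone does not identify PKA.

Consider what that alternative would require, though. Those kinases would have to gain activity equal to the entire basal signal within 15 minutes, and twice that within an hour. They lie downstream of the IGF-1 receptor, so OSI-906 should lower their activity or leave it unchanged. Kemptide is also a particularly good PKA substrate, and the forskolin response shows that these lysates report PKA activation. Any unequal background is more likely to hide a little of the rise than to create it. Likewise, a constant background, suggested by the signal remaining with H89, would compress the fold change.

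You might also wonder whether the assay has reached its ceiling, but forskolin gives fivefold, so the twofold and threefold readings sit within its demonstrated range.

You can reasonably conclude that OSI-906 activates PKA in these cells, with measured lysate activity about doubled at 15 minutes and tripled at 1 hour, a substantial response that remains below that to forskolin. H89 abolishes the increase, as expected. Adding PKI peptide to the reaction would tighten the attribution, but the reading stands without it. These data describe the response to the drug, leaving open which receptor mediates it and whether cAMP rises.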